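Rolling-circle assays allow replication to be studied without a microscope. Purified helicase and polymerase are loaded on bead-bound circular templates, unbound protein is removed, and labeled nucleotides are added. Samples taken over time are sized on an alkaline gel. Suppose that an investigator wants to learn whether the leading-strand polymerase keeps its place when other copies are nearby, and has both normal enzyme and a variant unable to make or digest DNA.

Adding the variant and expecting smaller products overlooks its possible second role: it can bind and stabilize the helicase, so products may lengthen. Run parallel time courses with buffer, normal enzyme and variant, matching the protein concentrations. Comparable lengthening by both proteins suggests a noncatalytic effect. Products shorter with variant than with normal enzyme suggest exchange, and the buffer lanes reveal which kind. If saturating variant stops growth below the buffer length, displacement is likely. If products grow normally and stop near that length, newcomers probably enter only after the resident leaves.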